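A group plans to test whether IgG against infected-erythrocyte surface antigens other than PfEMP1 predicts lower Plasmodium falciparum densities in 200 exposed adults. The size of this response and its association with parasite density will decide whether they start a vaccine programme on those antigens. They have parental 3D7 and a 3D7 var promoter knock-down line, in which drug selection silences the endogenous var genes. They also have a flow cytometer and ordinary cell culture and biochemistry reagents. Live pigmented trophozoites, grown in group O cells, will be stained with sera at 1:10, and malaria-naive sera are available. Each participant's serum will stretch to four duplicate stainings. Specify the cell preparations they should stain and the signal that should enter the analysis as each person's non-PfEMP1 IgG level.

These adults probably carry abundant IgG against PfEMP1, and the quantity wanted is whatever remains without it. Parental minus knock-down staining estimates the PfEMP1 response, so the tempting measure is simply the staining left on the knock-down.

That line serves well for showing that PfEMP1 dominates, because incomplete silencing only makes the difference conservative. Here the remainder is itself the result. Silencing leaves the var genes intact, and a little residual PfEMP1, seen by strong sera at 1:10, could supply much of a small signal. It could also produce an association with lower parasite density, launching a programme on the wrong antigens. Naive sera cannot reveal this, since they lack those antibodies.

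I therefore want a second, independent way to remove PfEMP1. Mild trypsin treatment of intact cells cleaves most variants, whereas RIFINs generally need harsher digestion. It may sacrifice some relevant epitopes, and some PfEMP1 may resist, but combining it with silencing should leave a much cleaner signal.

Other worries seem smaller. Group O cells remove ABO reactivity, and uninfected cells in each tube, distinguished by a DNA stain, account for other red cell antibodies without using extra serum. Live, intact trophozoites keep internal antigens out of reach.

I would stain four preparations in duplicate, namely parental and drug-selected knock-down cells, each mock-treated and mildly trypsinized. Each person's value would be the IgG fluorescence of trypsinized knock-down trophozoites, minus that of uninfected cells in the same tube, minus the equivalent difference for naive sera. The mock-treated pair shows how much silencing and digestion each remove. My one check is that trypsin brings parental staining down to the treated knock-down level, since a persistent excess would suggest surviving PfEMP1. I am fairly confident that this is the most defensible signal for the decision, though it measures the trypsin-resistant part of the response and may understate the total.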